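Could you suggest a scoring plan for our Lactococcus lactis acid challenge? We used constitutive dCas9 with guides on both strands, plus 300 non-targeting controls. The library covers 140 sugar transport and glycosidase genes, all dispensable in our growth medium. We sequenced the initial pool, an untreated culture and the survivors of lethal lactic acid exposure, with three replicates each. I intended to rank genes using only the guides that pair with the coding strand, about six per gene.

Ranking on coding-strand guides is the standard approach, and its weakness is that it loses genes whose strong knockdown prevents growth. With constitutive dCas9, strong guides against ribosomal and similarly dosage-sensitive genes disappear before treatment. The milder template-strand guides must then be scored separately to recover their phenotypes.

Your targets are all dispensable in this medium, however. Their strong guides should persist, and slight repression of such genes should be nearly neutral. Go ahead with your ranking.

Convert counts to frequencies, then calculate log2(untreated/initial) for baseline fitness and log2(acid/untreated) for the response. Drop guides below the untreated count at which replicates stop agreeing. For each gene with at least two coding-strand guides remaining, average their responses, subtract the non-targeting mean, and divide by the non-targeting standard deviation. Compare those guides with the controls using a Mann-Whitney test, corrected across the 140 genes.

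Leave template-strand guides out of the averages, where they would dilute real effects. Finally, confirm your leading hits with colony counts before and after acid exposure.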